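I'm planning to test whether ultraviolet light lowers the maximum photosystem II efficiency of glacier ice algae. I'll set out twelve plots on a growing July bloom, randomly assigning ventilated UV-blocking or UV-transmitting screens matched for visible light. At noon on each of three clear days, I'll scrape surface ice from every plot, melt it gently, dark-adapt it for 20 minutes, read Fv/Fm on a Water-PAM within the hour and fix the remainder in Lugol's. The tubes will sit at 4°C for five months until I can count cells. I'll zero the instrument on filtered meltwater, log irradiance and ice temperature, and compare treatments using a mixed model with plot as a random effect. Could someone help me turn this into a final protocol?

Most of this can stand as written. Five months in Lugol's should be fine for counting these sturdy cells in tightly capped, dark tubes, and your main result will already be recorded. Screen warming is unlikely to separate the treatments, since both are ventilated and melting ice stays at 0°C. Filtered meltwater is a suitable blank, and your model correctly treats six plots per treatment as the replicates, although subtle effects may escape it.

Recovery before measurement deserves a thought, but photosystem II repair should be slow in cold, dark samples, so you should retain most lasting inhibition while reversible quenching relaxes. The hour itself is tighter. Melting 20 g of ice takes nearly 7 kJ, which could take hours in cold air but perhaps ten to fifteen minutes in a thin bag in cool water. Add 20 minutes of darkness and twelve readings at two minutes each, and a single batch leaves no slack.

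The larger risk, I think, is that the surface drops away from the screens. July ice can lose 3 to 5 cm a day, and three clear days may take a week or more to arrive. A metre-wide screen on drilled poles could go from 15 cm to nearly 50 cm above the algae. With the sun around 45° high, unfiltered light would then reach the plot centre, and much of the UV also arrives diffusely from the sides. You could record no effect because the treatment had faded.

For the final protocol, keep your design and reset the screens daily to about 15 cm above the ice, scraping fresh patches well inside the filtered area. Collect in staggered pairs around noon, one plot per treatment, melting small samples in bags in cool water so that each has the same interval from scraping to reading.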